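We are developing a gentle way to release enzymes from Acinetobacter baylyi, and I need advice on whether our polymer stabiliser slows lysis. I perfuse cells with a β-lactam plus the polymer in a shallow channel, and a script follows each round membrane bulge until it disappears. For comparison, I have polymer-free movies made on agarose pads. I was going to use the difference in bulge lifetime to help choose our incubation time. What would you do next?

Hold off on choosing the incubation time, because your groups differ in flow as well as polymer. Even a slow stream can pinch off bulges, which then cease growing and remain intact. Your script could be timing a free sphere long after its cell has lysed.

Perfuse polymer-free medium through the same channel, with identical drug, rate and switching schedule, and judge the polymer against that run.

Film both at intervals of two seconds or less, timing from a fixed radius, such as 0.2 μm, to rupture. Have the script flag gaps and independent movement as detachment, then record what happens to the cell body separately, since that matters for enzyme release. A sphere that drifts out of frame should be censored.

Report the proportion that detach in each run, treating this as an outcome competing with rupture. Show lifetimes with and without them, because exclusion alone selectively loses long-lived bulges.

This concern rests on limited E. coli observations and may not carry over. Check whether your longest radius traces level off after separation, and whether reducing flow shortens lifetimes.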